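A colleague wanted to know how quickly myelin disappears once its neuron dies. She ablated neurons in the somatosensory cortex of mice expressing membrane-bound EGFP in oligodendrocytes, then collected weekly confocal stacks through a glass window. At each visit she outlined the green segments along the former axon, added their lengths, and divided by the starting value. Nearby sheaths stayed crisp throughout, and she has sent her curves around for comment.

These curves probably fall too far. An axonless sheath can thin into dim bridges between bright segments, and confocal may record the bridges as empty space. Crisp neighbors offer no reassurance, because only affected sheaths dim.

She should repeat the series with two-photon imaging, tuned on sheaths already lacking axons, and include every bridge in her traces. Only end shortening and blank stretches exceeding roughly 1.5 µm count as loss.

The size of this bias is unmeasured. Imaging affected and healthy sheaths both ways at one sitting would let her estimate it.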